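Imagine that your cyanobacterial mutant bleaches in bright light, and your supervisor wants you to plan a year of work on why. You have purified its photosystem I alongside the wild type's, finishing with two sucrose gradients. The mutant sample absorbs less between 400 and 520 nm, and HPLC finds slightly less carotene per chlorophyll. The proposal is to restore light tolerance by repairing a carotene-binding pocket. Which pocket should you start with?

Notice that both measurements come from material that stopped at the second gradient. At that stage, loose carotenoid can still be travelling with the complex, and your wild type may simply have more of it. The spectrometer sees that pigment, and so does the HPLC. Their agreement cannot tell you that any pocket is empty.

Before spending a year, spend a night at the centrifuge. Halve the sucrose concentration in both samples with buffer, load fresh 10–30% gradients containing 0.05% dodecyl maltoside, and spin them together for 12 hours at 240,000 × g. Recover matching bands and measure as before. Divide each spectrum by its area from 550 to 750 nm, multiply by chlorophylls per monomer, and draw mutant minus wild type for both stages on one graph.

Has the blue trough gone while the red features stayed? Then it was loose pigment, and it gives you no pocket to repair. Has it kept its size, beyond normal wild-type variation? Now pigment analysis or a structure is worth pursuing. If it has merely shrunk, spin again, because we have little evidence on how many gradients are enough. And report both stages, since weakly held pigment could itself matter for light tolerance.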